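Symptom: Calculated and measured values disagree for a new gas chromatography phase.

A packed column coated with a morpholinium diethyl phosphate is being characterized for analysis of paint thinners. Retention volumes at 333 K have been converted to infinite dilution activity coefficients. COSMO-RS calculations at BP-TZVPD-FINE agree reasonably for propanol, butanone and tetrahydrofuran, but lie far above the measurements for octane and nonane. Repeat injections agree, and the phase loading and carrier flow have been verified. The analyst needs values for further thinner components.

Likely cause: FINE has a bias that depends on solute family. In this type of liquid it serves alcohols, ketones and cyclic ethers well, yet exaggerates alkane values by around an order of magnitude, especially for long chains. Its higher cost does not guarantee accuracy.

Remedy: Recalculate the hydrocarbons with BP-SVP-AM1, using AM1 geometries and BP/SVP COSMO single points for solutes and ions alike. Expect closer values that remain somewhat low. Falling back on standard BP-TZVP usually gives a larger underestimate. When cation and anion are entered separately, divide γ∞ by two unless the output is already on an ion-pair basis.

Verification: Reports from different laboratories conflict, so confirm the fix on your own column. Run all three levels for the injected compounds and group the values of ln(predicted/measured) by family. Their mean shows the direction of the bias, and the lowest root mean square identifies the level to use for that family. A correct ordering of solutes does not validate the magnitudes. Allow about twofold uncertainty for hydrocarbons you have not injected.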